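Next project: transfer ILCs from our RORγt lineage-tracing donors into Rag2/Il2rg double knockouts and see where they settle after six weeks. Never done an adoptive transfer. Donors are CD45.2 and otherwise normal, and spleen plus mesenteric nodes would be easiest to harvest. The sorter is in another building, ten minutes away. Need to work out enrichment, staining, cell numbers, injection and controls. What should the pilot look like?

I'd pilot with small intestinal lamina propria, since spleen and mesenteric nodes yield few ILC3s. Your main risk is T cells: RORγt lineage tracing labels essentially all αβ T cells, and a few contaminants can expand enormously in these hosts.

1. Do a practice sort to establish yield, pooling three to five donors and keeping mesenteric nodes separate for comparison.
2. Enrich gut cells on 40/80% Percoll. For nodes or spleen, deplete CD3, CD5 and CD19 magnetically.
3. Sort live CD45+ reporter+ CD127+ CD90+ cells, excluding CD19, CD11b and Gr-1. Exclude CD3, TCRβ and TCRγδ in a separate bright channel. Then exclude CD5, ideally in its own channel, since it stays high on T cells that have downregulated their receptor and would otherwise pass as ILCs. Check how many it removes from each tissue in the practice sort.
4. Use a 100 µm nozzle and purity mode, collecting into serum-rich medium. Ten minutes on ice is fine.
5. Inject 10,000 to 50,000 cells in 100 to 150 µl PBS intravenously, with an experienced injector. Irradiation is unnecessary.
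6. Aim for three sex-matched recipients and two PBS controls. CD45.1 hosts help, but the reporter suffices. Check background compatibility and animal protocol coverage.
7. Bleed at three weeks for T cells. At six, count donor cells in gut, nodes, spleen, liver and lung, including CD5 and intracellular CD3.

If T cells grow out, sort twice or use Rag-deficient reporter donors.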